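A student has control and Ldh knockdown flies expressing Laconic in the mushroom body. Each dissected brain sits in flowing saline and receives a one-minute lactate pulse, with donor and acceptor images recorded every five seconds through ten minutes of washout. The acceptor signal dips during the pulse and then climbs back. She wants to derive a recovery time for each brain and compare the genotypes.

A hasty reading would mistake the dip for a loss of lactate. At concentration L, the bound fraction of sensor is approximately f = L/(K + L), where K is the dissociation constant. Binding reduces FRET, so R = YFP/CFP falls as f rises.

If she wanted only a resting genotype difference, live recording would be optional, because 30 to 45 minutes in ice-cold 4% paraformaldehyde leaves such differences detectable. Her question concerns change within each brain, however, and a fixed brain supplies only one moment. The usual live analysis is right.

Correct both channels for background and average R before the pulse to obtain R₀. Define the response as S(t) = (R₀ − R(t))/R₀. For small excursions, S is roughly proportional to the added lactate. If that excess clears at a rate proportional to its size, then dS/dt = −S/τ, giving S(t) = S(0)exp(−t/τ), with time measured from washout.

Fit τ for each brain and lobe, inspect the residuals, and compare genotypes. Report it as apparent recovery time, since bath exchange, transport and metabolism all contribute.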